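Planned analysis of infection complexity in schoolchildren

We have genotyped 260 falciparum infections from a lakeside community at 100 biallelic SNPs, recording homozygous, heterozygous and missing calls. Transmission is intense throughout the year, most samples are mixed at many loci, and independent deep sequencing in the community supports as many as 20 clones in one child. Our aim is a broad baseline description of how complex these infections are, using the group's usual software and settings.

We will run THE REAL McCOIL's categorical method with our usual generous cap, maxCOI = 20, and a starting value within that range.

Such a cap causes trouble at low transmission, where it lies far above any real infection and can let single-clone samples receive very high estimates, especially those with many missing or minor-allele calls. In this community, independent sequencing supports 20 clones, so the cap is already realistic. Reducing it to a handful would conceal complex infections, and we will leave it unchanged.

Routine checks will cover convergence from different starting values and agreement between observed and expected heterozygosity. For m unrelated clones, the expectation is 1 − p^m − (1 − p)^m averaged over called loci, with p denoting allele frequency. High estimates backed by extensive heterozygosity will be retained.

We will report the mean as approximate, together with the share of multiclonal infections. Simulations suggest that at high transmission intermediate counts tend to run high and the largest counts run low, partly cancelling in the mean. We will therefore avoid interpreting a peak in the mid-teens as biological, and will compare the distribution with the deep sequencing counts.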